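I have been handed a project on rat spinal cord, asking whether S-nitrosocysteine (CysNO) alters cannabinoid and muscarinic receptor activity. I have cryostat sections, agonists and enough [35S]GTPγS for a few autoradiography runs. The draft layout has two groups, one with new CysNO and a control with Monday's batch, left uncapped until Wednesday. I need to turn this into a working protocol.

What will Wednesday's tube contain? Little donor, but plenty of whatever the donor became. In brain sections, CysNO aged that way can wipe out nearly all receptor-stimulated binding, even a muscarinic response that fresh donor enhances. Against such a baseline, almost anything would look like stimulation. The evidence is narrow, the responsible species is unknown, and cord may differ, so I must test that tube as a treatment in its own right.

1. I will set up untreated, pH-matched vehicle, fresh and aged groups, each with and without agonist. Alongside my two receptors I will include adenosine A1, which fresh donor barely affects in brain.
2. Just before use, I will combine one volume each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. After ten minutes in darkness, I will add 1.5 volumes of 100 mM NaOH and check the concentration near 335 nm.
3. I will apply 0.5–1 mM donor, or equivalently diluted old stock, for an hour during GDP loading. The buffer needs 1 mM EDTA, no dithiothreitol and protection from light.
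4. After labeling, I will calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Every group needs its own basal value, since fresh donor can raise it.
5. Parallel sections will get 1 mM dithiothreitol during labeling, which should erase the fresh-donor effects.
6. I will repeat with fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. A reversible effect confined to the S-nitrosothiols would support S-nitrosylation, though S-thiolation would remain possible.

If Monday's batch suppresses every receptor, I will read that as nonspecific interference and reject it as a control. It earns that role only by matching the untreated and vehicle sections.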